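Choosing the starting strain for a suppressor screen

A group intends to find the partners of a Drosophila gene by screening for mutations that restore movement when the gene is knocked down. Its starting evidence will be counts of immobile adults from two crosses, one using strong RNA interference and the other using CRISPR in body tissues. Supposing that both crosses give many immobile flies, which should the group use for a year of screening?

Counts from such crosses measure what the reagents do, which can differ from what inherited loss of the gene does. For Drosophila pkm, both treatments leave adults stuck in food, whereas null mutants that inherit a disabled gene move freely. If the group's gene is similar, a year of screening could yield suppressors of a reagent's side effect.

The choice of strain therefore comes second. First obtain two independent nulls, verify them by sequencing, and score them beside both crosses and driver-only controls at one temperature. Invert the vials before emergence so that immobile adults remain countable.

If the nulls are immobile too, ideally with rescue on restoring the gene, the screen has a sound basis, and the more convenient cross will serve. If they are normal, run each reagent in null and wild-type backgrounds against reagent-free siblings, counting only true nulls in the former. Discard any reagent that still immobilizes nulls, because that effect is an artifact.

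A reader asks, "Will doing all this guarantee us a good screen?"

No. It tests whether movement requires the gene, but it cannot promise useful suppressors, and a defect that disappears in nulls remains open to several explanations. Spend the few generations on nulls, and commit the year only if they share the defect.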